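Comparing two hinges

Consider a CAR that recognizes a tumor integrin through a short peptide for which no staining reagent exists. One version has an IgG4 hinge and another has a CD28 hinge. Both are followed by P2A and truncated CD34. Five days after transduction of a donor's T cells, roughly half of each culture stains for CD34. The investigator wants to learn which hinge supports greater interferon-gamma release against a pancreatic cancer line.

Before matching the cultures by CD34, confirm that both contain the receptor. A linked marker can be plentiful while the CAR barely accumulates, even when a closely related construct expresses well. The resulting lack of cytokine looks exactly like a hinge effect. How often this happens is unknown, so check every final construct.

Lyse about five million washed cells from each culture and from untransduced cells of the same donor. Separate equal protein amounts under reducing conditions and immunoblot for the CD3ζ cytoplasmic region, starting at 0.2 µg/mL antibody. Detect GAPDH using a different antibody species and fluorescence channel. All lanes should show native CD3ζ near 16 kDa. Expect the CAR at about 0.11 kDa per residue, plus glycosylation.

Divide unsaturated CAR signal by GAPDH signal and then by the CD34-positive fraction. This roughly measures total receptor per transduced cell, without proving surface display. Similar values justify matching by CD34, whereas very different values confound the comparison. A faint or missing CAR band beside normal native CD3ζ indicates expression failure. Sequence the plasmid and remove the marker cassette. If expression and function recover, compare both hinges without it.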